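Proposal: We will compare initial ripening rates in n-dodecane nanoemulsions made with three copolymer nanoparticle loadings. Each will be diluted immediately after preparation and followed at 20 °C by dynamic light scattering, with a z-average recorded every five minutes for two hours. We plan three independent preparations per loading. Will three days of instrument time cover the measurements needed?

Review: I paused over the use of an average alone to follow a changing population, since it can leave broadening unseen. Over weeks of storage, the z-average of these emulsions can remain nearly flat despite coarsening, for reasons unresolved. A storage claim would therefore need time on an analytical centrifuge as well.

This proposal, though, asks only for initial rates in fresh, diluted samples. During the first two to three hours, light scattering does follow ripening, and radius cubed rises roughly linearly with time. The booking is sufficient. Run three samples a day, one at each loading, fit radius cubed against time, and compare the slopes as initial rates.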